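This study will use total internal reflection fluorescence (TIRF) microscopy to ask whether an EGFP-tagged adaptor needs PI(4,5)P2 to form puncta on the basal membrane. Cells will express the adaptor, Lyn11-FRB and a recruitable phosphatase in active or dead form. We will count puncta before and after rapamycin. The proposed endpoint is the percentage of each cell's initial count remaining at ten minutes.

Interpretation of this endpoint will depend on a baseline comparison. Lyn11-FRB might remove adaptor from the membrane in both arms, sparing only the most stable puncta, and percentages would conceal that. Evidence for such interference is limited to one protein, so we will test it here.

We will first image untreated cells expressing adaptor only, adaptor with anchor, or all components, holding expression, total DNA and timing constant. We will report absolute puncta density and appearance. Confocal sections will supply mean membrane (M) and cytosolic (C) intensities for unnormalized L = 100 × M/(M + C), with free EGFP as the lower limit.

If the anchor reduces localization, we will try less of it, requiring both a restored baseline and continued lipid reporter release.

Any weak response will be retested without the anchor, using about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and adaptor only. Separate wells must show PI(4,5)P2 reporter release and phosphatidylserine reporter retention. Loss unique to active enzyme will be reported as supporting lipid dependence, whether direct or indirect.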